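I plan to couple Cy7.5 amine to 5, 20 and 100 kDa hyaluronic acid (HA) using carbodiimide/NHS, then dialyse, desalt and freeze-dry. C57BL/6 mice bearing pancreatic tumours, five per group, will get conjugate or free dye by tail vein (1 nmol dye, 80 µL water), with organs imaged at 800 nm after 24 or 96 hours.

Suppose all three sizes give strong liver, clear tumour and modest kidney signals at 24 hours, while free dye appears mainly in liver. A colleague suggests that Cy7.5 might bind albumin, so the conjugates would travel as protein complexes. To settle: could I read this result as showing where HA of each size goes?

Let's follow a conjugate into the blood. Our 1 nmol of dye meets roughly 500 nmol of albumin, at around 0.5 mM. Cy7.5 is large and hydrophobic, and even a weak dissociation constant of 100 µM would leave about 80% bound. Attached HA may hinder binding, but it would have to push that constant into the millimolar range for us to ignore it.

This matters most at 5 kDa. Unlabelled chains should pass rapidly into urine, whereas albumin-bound chains escape filtration and can reach liver and leaky tumour tissue. Similar patterns across a twentyfold size range fit that explanation, although they don't prove it, since liver also clears HA and we haven't measured urine. The free dye control shows that conjugation changes distribution, but cannot show that the conjugates travel alone.

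Then we wait 24 hours. Native HA leaves blood within minutes and is degraded after uptake, so much of our signal may come from retained dye-bearing fragments, even more so at 96 hours.

We can therefore read this as where each conjugate's label ends up, but not as where HA of each size goes. Your colleague's concern is likely to matter, especially for the smallest chains. We should run each conjugate by size-exclusion chromatography with and without albumin or mouse serum, and collect early plasma and urine. A claim about HA itself needs confirmation with a minimally perturbing label, such as a radiolabel in the backbone.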